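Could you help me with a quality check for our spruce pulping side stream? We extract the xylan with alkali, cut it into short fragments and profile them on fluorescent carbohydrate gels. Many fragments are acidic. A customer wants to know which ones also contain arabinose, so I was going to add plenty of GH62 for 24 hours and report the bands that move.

Add a separate GH51 digest, and run both beside untreated material. Glucuronic acid or another arabinose one xylose away can shield a single arabinose from even your generous GH62 treatment, yet GH51 can remove it. Neighbours therefore count as well as linkage. Report bands moved by both as probably containing isolated arabinose, and those moved by GH51 alone as probably containing crowded arabinose. Leave unmoved bands unassigned. This pattern comes from grass xylan and experience elsewhere is mixed, so first test both enzymes on defined fragments with and without adjacent decorations.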